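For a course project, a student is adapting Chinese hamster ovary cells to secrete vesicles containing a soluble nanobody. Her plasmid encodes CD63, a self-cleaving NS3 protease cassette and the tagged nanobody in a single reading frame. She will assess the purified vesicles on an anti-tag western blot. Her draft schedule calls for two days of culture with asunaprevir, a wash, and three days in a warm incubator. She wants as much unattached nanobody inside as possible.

**1. What would her schedule probably produce?**
It would give mostly tethered nanobody, because warming isolated vesicles does not appreciably restart cleavage, even over 72 hours.

**2. What should she do instead?**
She should culture without asunaprevir, purify cold and omit the warming. Uninhibited cleavage appears slow enough to allow both packaging and release.

**3. How can she tell whether it worked?**
She should compare free/(free + fusion) and free signal per particle with a small inhibited control. This check matters because the evidence covers only Cre in 293 cells.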